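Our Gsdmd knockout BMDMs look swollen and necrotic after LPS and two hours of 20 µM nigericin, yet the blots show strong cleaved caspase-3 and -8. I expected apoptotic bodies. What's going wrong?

Probably nothing is wrong with your cells: nigericin is most likely masking their apoptotic shape. Without GSDMD, the inflammasome activates apoptotic caspases through caspase-1 and ASC-associated caspase-8, which fits your blots.

I'd consider these explanations, in order:

1. Nigericin itself is swelling the cells, probably osmotically. To judge shape, use 5 mM ATP, which should give shrinkage and apoptotic bodies. This doesn't hold in every lab, so compare both triggers. Include unprimed cells and wells pretreated with 1 to 10 µM MCC950 to reveal NLRP3-independent changes, including ATP's own transient blebbing. If you need nigericin, pilot 5 to 10 µM.

2. You're looking too late and seeing secondary necrosis. Image every few minutes from stimulation with annexin V and PI, alongside wild type. Shrinkage, blebbing and annexin binding before PI entry indicate apoptosis followed by lysis. Any caspase-3/7 reporter signal must also precede PI, since pyroptotic cells turn positive too. Without live imaging, sample at 20, 40, 60, 90 and 120 minutes.

3. Caspase-3 is cleaving GSDME and accelerating lysis. Its contribution in BMDMs varies, so probe your existing lysates for the roughly 35 kDa N-terminal fragment. Cleavage alone doesn't prove responsibility, which requires showing that knockdown or a double knockout delays PI entry.

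One time course with those controls should identify a better trigger and endpoint, probably ATP at around 30 to 60 minutes. Measure LDH alongside, expecting delayed release in the knockout. If it lyses as quickly as wild type, confirm GSDMD loss by blot. Avoid washing before imaging, since apoptotic cells and bodies detach easily.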